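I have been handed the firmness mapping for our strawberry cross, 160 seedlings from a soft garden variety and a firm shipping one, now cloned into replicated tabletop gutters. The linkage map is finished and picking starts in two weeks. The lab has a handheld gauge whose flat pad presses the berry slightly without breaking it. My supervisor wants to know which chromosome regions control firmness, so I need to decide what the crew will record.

Ordinarily I would map the gauge readings, but pressing whole berries can miss loci that trained fingers reveal. One untested explanation is that it blends skin, flesh, size and turgor. So I will train the crew together to give two nine-point scores, rubbing for skin strength and squeezing for flesh firmness, after gauging each berry. I will map each separately, adjusted for assessor and picking date. The evidence is narrow, so I will compare heritability and held-out genomic prediction in our cross. Both scores stay primary unless the gauge matches them on both counts.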